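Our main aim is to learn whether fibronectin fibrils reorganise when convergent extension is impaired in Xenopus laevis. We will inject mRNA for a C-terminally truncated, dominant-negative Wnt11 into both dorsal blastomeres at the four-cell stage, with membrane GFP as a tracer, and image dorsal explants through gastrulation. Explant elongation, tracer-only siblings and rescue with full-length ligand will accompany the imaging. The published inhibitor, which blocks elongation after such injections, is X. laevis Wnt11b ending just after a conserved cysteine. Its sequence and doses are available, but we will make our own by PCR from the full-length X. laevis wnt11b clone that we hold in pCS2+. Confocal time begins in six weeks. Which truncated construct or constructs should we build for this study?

The purpose of this construct is to impair convergent extension so that fibronectin can be examined, and there are six weeks to get it working. The published inhibitor is X. laevis Wnt11b, the template in hand is X. laevis wnt11b, and the injections match those in which it blocks elongation. With the sequence available, I can copy the endpoint directly, without inferring an equivalent position in another species or paralogue.

I do wonder about the sensitivity of a cysteine-rich protein to its truncation point. Moving the end could change disulfide pairing, secretion or inhibitory activity. But that argues for reproducing the known boundary exactly. A series of shorter and longer versions would introduce untested proteins and consume embryos without helping to answer the fibronectin question.

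The two subgenomes of X. laevis give me little reason to build more, since the inhibitor acts at the protein level and does not depend on matching each endogenous transcript. A tag could disturb its behaviour, and membrane GFP already identifies the injected cells. The pCS2+ backbone is suitable for making capped mRNA, so that can stay too.

A dominant-negative ligand might interfere with related Wnts, but another truncation would not resolve that, and the main aim concerns impaired extension. The planned rescue and tracer-only siblings address nonspecific damage, while explant elongation will show whether this particular mRNA preparation is active. What remains is mostly the ordinary risk of a PCR error or a difference in RNA potency.

I would build one untagged construct in pCS2+, retaining the native signal peptide and placing a stop codon immediately after the published final residue. My two checks would be to sequence the whole insert against the published inhibitor and to run the planned elongation assay once at the published dose before confocal time begins. I am confident that this single construct is the right choice and expect it to block extension, whatever the fibrils turn out to do.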